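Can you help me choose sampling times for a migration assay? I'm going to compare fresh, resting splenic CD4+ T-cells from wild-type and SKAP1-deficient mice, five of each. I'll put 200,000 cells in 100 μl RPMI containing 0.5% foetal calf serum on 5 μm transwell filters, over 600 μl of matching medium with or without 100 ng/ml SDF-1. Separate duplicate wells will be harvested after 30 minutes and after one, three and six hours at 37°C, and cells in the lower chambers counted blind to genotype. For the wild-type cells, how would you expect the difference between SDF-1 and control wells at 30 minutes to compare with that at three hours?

The lower chamber accumulates cells, so the comparison depends on how quickly they cross and how long SDF-1 keeps its advantage over the control. Resting T-cells must settle through a few millimetres of medium, polarise, squeeze through the pores and drop off. Much of the first half hour goes on those steps, so only the earliest arrivals will be counted then.

Serum could supply attractants or coat the filter with adhesion proteins, and that would not subtract out perfectly if it interacted with the SDF-1 response. However, it is present at only 0.5% on both sides, so there is no initial serum gradient. To obscure the response, it would have to push background migration towards the stimulated level, whereas resting CD4 cells usually cross at only a few percent under these conditions. It is similarly unlikely to conceal a substantial knockout defect, and each genotype's control wells will reveal any difference in baseline.

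The gradient also decays as SDF-1 diffuses upwards. But equilibration of a small protein through these unstirred volumes takes hours, and cells that have already dropped into the lower well mostly stay there. Decay will therefore slow further accumulation without undoing it. The controls would have to overtake the SDF-1 wells in migration rate for the difference to shrink, which is implausible within three hours.

I would expect the difference to be small at 30 minutes and several times larger at three hours. As rough estimates, the excess over control might be 1–5% of input (2,000–10,000 cells) at 30 minutes and 15–35% (30,000–70,000 cells) at three hours. Keep your schedule, with three hours as the main endpoint and one hour to pick up slower migration in the knockouts. By six hours the response will probably be levelling off while background continues to rise.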